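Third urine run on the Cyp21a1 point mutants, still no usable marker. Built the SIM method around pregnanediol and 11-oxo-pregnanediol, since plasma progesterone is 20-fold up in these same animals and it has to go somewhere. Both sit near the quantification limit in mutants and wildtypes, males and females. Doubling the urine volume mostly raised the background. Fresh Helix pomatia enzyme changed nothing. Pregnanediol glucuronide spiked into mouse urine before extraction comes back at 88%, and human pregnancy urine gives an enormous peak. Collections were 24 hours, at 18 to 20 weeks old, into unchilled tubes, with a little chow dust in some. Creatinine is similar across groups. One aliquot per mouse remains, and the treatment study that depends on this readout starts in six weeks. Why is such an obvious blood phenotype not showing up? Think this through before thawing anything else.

I'm most likely monitoring the wrong metabolites. Pregnanediol is a human marker, whereas mice hydroxylate progesterone extensively. The target in both sexes is tetrahydroprogesterone with three extra hydroxyls (tentatively 6, 11 and 16), which my SIM would miss. The 88% recovery and pregnancy urine clear the workup, and warm collection or chow hardly explains erasing a 20-fold difference.

- Before thawing, I'll rerun leftover extracts in full scan, comparing genotypes within each sex. The calculated methoxime-TMS ions are m/z 683, 652 and 562. Isomers share these, so I'll check the whole spectrum and retention index.
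- If nothing emerges, I'll test a sulfate control, since Helix cleaves some sulfates poorly, and add solvolysis if needed.
- Excretion could be mainly biliary, so I'll collect faeces alongside fresh, chilled urine.

Only then will I rebuild the SIM and validate candidates against plasma using the last aliquots. Without a marker by week four, the study uses plasma progesterone/corticosterone.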